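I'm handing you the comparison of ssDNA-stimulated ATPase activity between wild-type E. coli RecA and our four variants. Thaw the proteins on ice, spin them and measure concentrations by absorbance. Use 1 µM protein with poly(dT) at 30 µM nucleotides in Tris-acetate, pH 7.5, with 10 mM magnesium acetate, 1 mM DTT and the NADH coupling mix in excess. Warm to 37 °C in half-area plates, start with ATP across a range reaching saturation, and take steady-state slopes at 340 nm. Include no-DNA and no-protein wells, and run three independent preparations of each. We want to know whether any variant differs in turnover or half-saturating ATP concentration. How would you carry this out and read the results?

The first thing to settle is whether there is enough DNA to activate all the protein. RecA binds about three nucleotides per monomer, so 30 µM nucleotides provides roughly a tenfold excess of sites. Poly(dT) has essentially no secondary structure, so filaments should form in 10 mM magnesium without SSB. A variant with a severe binding defect could still be incompletely assembled, but that would be a real loss of activity under these conditions.

The coupling system could distort rates if it lagged or ran out. At a rough wild-type turnover of 20 to 30 per minute, NADH would fall by 20 to 30 µM per minute, or about 0.1 absorbance unit per minute over a 0.6 cm path. That is easily measured, and a complete mix in excess should give a usable linear stretch. ATP regeneration also prevents inhibitory ADP from accumulating, while steady-state slopes exclude the assembly lag.

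Using 1 µM enzyme should not appreciably distort the ATP curve, since half-saturation is expected at roughly tens of micromolar or more. Spinning before measuring absorbance reduces scattering from aggregates, and the no-DNA wells and independent preparations should expose most contaminating ATPase activity. The no-protein wells cover background NADH loss.

I would go ahead as planned, with good confidence. I would convert background-corrected slopes to rates using the well path length, subtract the matching no-DNA rates and divide by RecA concentration. Because RecA responds cooperatively to ATP, a Hill fit is the natural way to obtain the plateau and half-saturating concentration. A lower plateau would suggest reduced turnover per total protein, through slower catalysis or less active filament. A shifted midpoint would indicate altered ATP dependence, which reflects filament assembly as well as nucleotide affinity.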